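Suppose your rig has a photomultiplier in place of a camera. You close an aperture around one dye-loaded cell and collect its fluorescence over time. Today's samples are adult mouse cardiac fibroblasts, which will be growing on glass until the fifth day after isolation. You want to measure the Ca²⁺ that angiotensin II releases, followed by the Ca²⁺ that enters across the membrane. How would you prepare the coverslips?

You will be tempted to plate thinly, keeping neighbors out of the aperture. But by day five, isolated fibroblasts resemble myofibroblasts, their release shrinks, and their entry can vanish. Give them neighbors, at more than roughly 300 cells/mm². Stand a 10 µL drop containing 10,000 pre-plated cells on dry glass, without spreading it. Allow 1–2 hours in a humidified incubator, then add medium. When recording, narrow the aperture to fit inside one central cell. That density is a guide from limited evidence, so check that your own controls show entry.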